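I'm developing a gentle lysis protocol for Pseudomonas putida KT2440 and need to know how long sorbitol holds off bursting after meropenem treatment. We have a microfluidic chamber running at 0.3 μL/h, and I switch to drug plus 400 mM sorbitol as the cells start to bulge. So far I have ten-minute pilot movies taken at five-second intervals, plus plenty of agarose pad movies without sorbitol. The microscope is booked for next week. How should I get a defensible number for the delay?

Your most important addition is a perfused run without sorbitol. Even gentle flow can pull bulges off cells. Attached bulges enlarge until rising tension breaks them, whereas detached ones stop growing and can persist. Against pads, that extra time would be attributed to sorbitol.

1. Match the control to the treatment in chamber, meropenem dose, 0.3 μL/h flow and medium switch. Estimate the sorbitol delay from this pair.
2. Take frames at least every two seconds. Extend the movies to accommodate lifetimes of tens of minutes.
3. Start timing when the fitted radius passes a fixed threshold you can resolve, such as 0.2 μm. For cells with several bulges, use the first to rupture.
4. Check each bulge's connection throughout. A gap or independent motion counts as detachment, while stalled growth calls for a closer look. After separation, log the bulge and cell body individually.
5. Stop timing at rupture and take the radius from the previous frame. Tally separately any events shorter than one frame or one second, whichever is longer. Censor bulges that wash out of view or remain at the end, since you never saw them burst.
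6. Give each condition's detached fraction, and present lifetimes with and without those bulges. Handle detachment as a competing outcome. Exclusion alone is biased because lasting longer gives a bulge more opportunity to come off.
7. Use bootstrap intervals and distribution-free comparisons, as lifetimes tend to be roughly exponential.

Finally, plot radius against time for the longest survivors. A plateau after separation points to detachment. If attached control bulges also outlive those on pads, investigate other platform differences and repeat with reduced or stopped flow.

The evidence for this effect is modest and comes from E. coli. Detachment's share of the delay is unknown, so regard these scoring rules as precautions and let your control show what happens in P. putida.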